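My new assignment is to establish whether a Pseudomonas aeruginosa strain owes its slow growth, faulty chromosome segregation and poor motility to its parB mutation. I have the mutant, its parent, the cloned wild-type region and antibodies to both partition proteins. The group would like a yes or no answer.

A rushed answer could be a false no. If I integrate the good copy, see normal ParA and ParB bands and still find defects, I might dismiss parB, yet even segregation can stay faulty with those bands. I need to restore the native locus. I will build in sacB, select the second crossover, and confirm by PCR and sequencing that vector, duplication and mutation are gone. Recovery then implicates the replaced region. Integrant failure is thinly documented, so I will assay the intermediate beside the parent, mutant and revertant.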